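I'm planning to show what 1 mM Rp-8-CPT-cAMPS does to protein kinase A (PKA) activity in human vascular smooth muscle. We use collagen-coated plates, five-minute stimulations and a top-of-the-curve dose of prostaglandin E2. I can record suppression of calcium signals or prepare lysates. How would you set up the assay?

At the top of a curve, a response may have more drive than it needs, and inhibitors remove the excess invisibly. Yeast, for instance, import peroxisomal proteins normally with a tenth of their Pex7 carrier. Your calcium response probably gets by on a similarly modest share of PKA, so alone it would suggest that your cAMP antagonist did nothing.

Bulk phosphorylation doesn't share that protection, so make the lysates and blot for PKA substrates. Run basal, prostaglandin and 8-Br-cAMP lanes, each with and without antagonist, matching the two stimuli for band strength. The analog's increase should disappear and prostaglandin's should shrink, even while maximal calcium suppression holds. For function, titrate prostaglandin and report both midpoint and maximum.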